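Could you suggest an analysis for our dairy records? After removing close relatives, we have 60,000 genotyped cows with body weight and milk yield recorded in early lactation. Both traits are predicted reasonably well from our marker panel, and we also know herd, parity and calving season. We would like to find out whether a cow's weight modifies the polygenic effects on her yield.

Multiply your interaction score by weight's polygenic score, keeping measured weight as a main effect. Train additive yield (S_add), variant-by-weight (S_int) and additive weight (S_E) scores, then test the product in held-out cows:

yield ~ S_add + weight + S_int + S_int×S_E + covariates.

If yield instead modifies genetic effects on weight, a product using measured weight contains yield itself and predicts it spuriously, even with robust standard errors. Swap the traits, rebuild the scores and retest, correcting for both tests. Significance in just one direction supports it, provided the other had reasonable power.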